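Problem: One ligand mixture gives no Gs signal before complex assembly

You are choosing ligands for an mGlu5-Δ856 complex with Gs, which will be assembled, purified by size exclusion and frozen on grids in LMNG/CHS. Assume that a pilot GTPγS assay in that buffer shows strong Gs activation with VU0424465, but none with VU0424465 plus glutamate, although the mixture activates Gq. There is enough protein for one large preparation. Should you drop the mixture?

Yes. The complex will remain in LMNG/CHS from assembly to freezing, so the pilot tests the very conditions in which it has to form.

This pattern causes trouble when it is used to argue that the ligands themselves exclude Gs. The same mixture does activate Gs through mGlu5-Δ856 in lipid, and a selectivity claim would call for a repeat in 12% DMPC:CHAPSO bicelles at 2.8:1. You are only choosing a condition for a detergent sample. Whatever causes the difference, activity in bicelles would not change your choice.

Prepare the receptor with VU0424465 and leave glutamate out of the buffers. Add Gs, follow your usual assembly procedure, and maintain the agonist during size exclusion. Check by SDS-PAGE that receptor and G protein subunits elute together before freezing grids, as you would for any complex.

In the preparation record, note that the mixture gave no Gs activation in LMNG/CHS. Then commit the protein to VU0424465 alone.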